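A rule fitted to one group makes other groups seem more like it than they are.

A warming chamber set to give ordinary laboratory mice a fever-range temperature overheats the C58/J strain, possibly because these restless animals generate extra heat. Each strain needs its own setting, judged by body temperature.

Likewise, an inhibitor dose that stops respiration in human cancer cells may only partly block it in mouse melanoma cells, perhaps because its binding site differs. Each line needs its own titration.

**Exercise**

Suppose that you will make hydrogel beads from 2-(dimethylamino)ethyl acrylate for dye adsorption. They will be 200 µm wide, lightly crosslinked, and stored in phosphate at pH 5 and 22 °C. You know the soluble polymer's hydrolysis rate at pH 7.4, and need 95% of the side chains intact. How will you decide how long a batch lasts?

**Solution**

An external setting has to be translated into an internal response, and a translation borrowed from elsewhere predicts the original subject's response. Buffer pH is the chamber setting or dose, and ester cleavage is the response. Using the relationship for simple esters would probably overstate the beads' life. Unlike body temperature, lost side chains cannot be restored by adjusting the setting, so calibrate on a spare batch.

In soluble polymers of this monomer, lowering pH from 7.4 to 5 buys roughly 6.5-fold protection at first and 22-fold later, although hydroxide falls 250-fold. Neighbouring amines are probably responsible. Loss is also fastest at the start. The beads need their own rates for both phases.

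Assay liberated dimethylaminoethanol at once, repeatedly on day one, and daily for a week, allowing for any retained in the gel and checking pH throughout. Fit early and late slopes to −ln(fraction intact), and set expiry where their upper confidence bounds bring the total to 0.051.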